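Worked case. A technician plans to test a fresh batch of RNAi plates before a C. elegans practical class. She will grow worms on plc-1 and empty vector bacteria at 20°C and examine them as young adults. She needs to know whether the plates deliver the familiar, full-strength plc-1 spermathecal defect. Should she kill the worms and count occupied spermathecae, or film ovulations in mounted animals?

Counting registers an outcome without its cause, and such readouts can flatter a damaged system when another process takes over. In fruit flies, calcium signals in axons can survive the near loss of nerve impulses, probably because slower depolarisations also admit calcium. In worms, body movement may help empty a weak spermatheca, which could explain why a knockdown can count as normal yet fail under immobilization.

To mislead the technician, that help would have to make working plates resemble failed ones. But effective plc-1 RNAi gives nearly 100% occupancy in worms that crawl until they are killed. Whatever movement contributes is already included in that benchmark.

She should therefore count, which is much quicker. If nearly every plc-1 spermatheca is occupied, against roughly a fifth with empty vector, the plates are ready for the class.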